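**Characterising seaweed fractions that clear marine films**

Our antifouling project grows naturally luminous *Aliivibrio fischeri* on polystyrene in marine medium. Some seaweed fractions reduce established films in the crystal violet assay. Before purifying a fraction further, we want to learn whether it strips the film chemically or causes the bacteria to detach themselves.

1. Expose established films to 0.5–10% (w/v) sodium azide in marine medium, because preservative doses may leave cells able to detach. *Salmonella* films can take roughly 6% for 2 hours, but that is only a tentative guide here. Weigh this potentially lethal solid in the fume hood.
2. Log light output at 15-minute intervals overnight against azide-free wells, since natural luminescence also varies. Adopt the mildest exposure that maintains background readings throughout the assay.
3. After pretreatment, give fraction or vehicle, each with and without azide. Maintain the full dose in arrested wells, or metabolism can restart. Verify darkness on a duplicate plate.
4. At 2 and 4 hours, rinse and stain. Rinsing keeps azide away from acid. Express blank-corrected absorbance as a percentage of the matched vehicle value.
5. Confirm that azide alone spares biomass. Add an equimolar sodium chloride control and viable counts, because salt stress or death could also block detachment.
6. Look for clearing that returns after washout, which supports active detachment. Clearing during suppression suggests direct action, while no clearing in either condition settles nothing.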